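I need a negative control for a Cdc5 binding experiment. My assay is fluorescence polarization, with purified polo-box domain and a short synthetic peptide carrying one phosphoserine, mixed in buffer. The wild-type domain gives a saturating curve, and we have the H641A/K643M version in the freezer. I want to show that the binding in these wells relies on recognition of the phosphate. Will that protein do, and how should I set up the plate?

Yes, use it. H641A/K643M causes trouble when it is assumed to abolish docking inside cells, where it can leave roughly 50–70% of Cdc5's ChIP signal at cohesin sites and a cleft mutation is needed. You are measuring a purified domain against a single phosphopeptide, and removing these two phosphate contacts does cripple that kind of binding.

Titrate the wild-type and mutant domains over the same concentration range, holding the labeled peptide constant and well below the expected dissociation constant. Include peptide-only wells for the baseline, and add a wild-type titration against the unphosphorylated peptide. Check that the thawed protein is soluble and measure its concentration again. Let the plate equilibrate, convert the readings to anisotropy, and fit a one-site binding curve. Where a curve does not approach saturation, report a lower bound on the dissociation constant.

If both the mutation and the missing phosphate greatly weaken binding, you can conclude that this interaction relies on phosphate recognition.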